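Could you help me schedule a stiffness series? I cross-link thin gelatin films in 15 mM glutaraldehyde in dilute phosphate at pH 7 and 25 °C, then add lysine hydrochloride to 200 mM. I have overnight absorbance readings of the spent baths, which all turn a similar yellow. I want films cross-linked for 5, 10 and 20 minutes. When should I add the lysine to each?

Time the quench first, because cross-linking continues during it. Lysine hydrochloride brings salt, so 200 mM can react more slowly than 50 mM, and overnight color would conceal that.

Follow 437 nm in film-free mixtures containing 20–200 mM lysine, plus 50 mM with 150 mM NaCl to test salt's contribution. Divide readings by the 24-hour absorbance shared by the high doses, and choose the dose converting most within your allowable time. Schedule additions with that delay included, then wash. Color is indirect evidence, so confirm that stiffness stops changing.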